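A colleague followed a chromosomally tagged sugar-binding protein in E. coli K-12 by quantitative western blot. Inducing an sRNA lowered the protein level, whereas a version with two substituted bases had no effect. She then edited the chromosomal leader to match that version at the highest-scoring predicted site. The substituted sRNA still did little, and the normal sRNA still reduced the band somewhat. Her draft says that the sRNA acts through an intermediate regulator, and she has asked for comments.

Search the message for other sites complementary to the same sRNA bases before drawing that conclusion. If this segment pairs in two places, the substituted sRNA lost both contacts and the edit returned only one. The normal sRNA would meanwhile retain its contact at the unedited site. That could explain both blots, and it applies to a native gene just as it does to a reporter.

Use the 10–15 nucleotides surrounding the sRNA substitutions as the query, and cover the entire leader and the first part of the coding sequence. Permit wobble pairs, repeat the prediction with the known hit masked, and read the sequence manually. Retain modest matches, including those well upstream of where the ribosome binds.

Sketch each duplex to locate the bases opposite the substitutions. Design edits that restore those pairs without disturbing the start codon, Shine-Dalgarno core or nearby structure. For two candidates, the strain set is unedited, each site edited alone, and both edited, with four base changes in the last.

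Blot every strain carrying empty vector, normal sRNA or substituted sRNA, within the linear range and normalized for loading. Divide each strain's empty-vector signal by its signal with sRNA, since editing alone may change protein output.

Read the set together. A reversal of sRNA preference confined to the doubly edited strain means that both sites contribute. Repression of both singly edited strains by either sRNA points to redundancy. Confirm a reversal with gel shifts of the doubly edited RNA against each sRNA. Simultaneous occupancy would need a separate stoichiometry measurement.

Evidence that two sites must be repaired together is thin, so her explanation may yet hold. If no further site appears, or the double edit fails, she should weigh it alongside misfolding and a mistaken prediction. Until then, the draft should call the result inconclusive.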